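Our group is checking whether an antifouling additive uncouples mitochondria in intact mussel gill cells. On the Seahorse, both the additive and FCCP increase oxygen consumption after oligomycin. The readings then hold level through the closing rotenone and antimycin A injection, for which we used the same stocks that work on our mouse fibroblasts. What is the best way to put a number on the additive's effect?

Your readings hold level after rotenone and antimycin A, even though FCCP raises them. That remainder cannot be assumed to be non-mitochondrial, and subtracting it would give meaningless ratios. Echinococcus germinal layer cells reportedly behave similarly, but that establishes nothing about mussels, so compare inhibitors with vehicle yourself.

If they are indistinguishable, skip the subtraction. Divide each well's rise after the additive by its rate just before that injection, which must be well above cell-free background. Compare with solvent and FCCP wells, then confirm depolarization by looking for reduced TMRE fluorescence.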